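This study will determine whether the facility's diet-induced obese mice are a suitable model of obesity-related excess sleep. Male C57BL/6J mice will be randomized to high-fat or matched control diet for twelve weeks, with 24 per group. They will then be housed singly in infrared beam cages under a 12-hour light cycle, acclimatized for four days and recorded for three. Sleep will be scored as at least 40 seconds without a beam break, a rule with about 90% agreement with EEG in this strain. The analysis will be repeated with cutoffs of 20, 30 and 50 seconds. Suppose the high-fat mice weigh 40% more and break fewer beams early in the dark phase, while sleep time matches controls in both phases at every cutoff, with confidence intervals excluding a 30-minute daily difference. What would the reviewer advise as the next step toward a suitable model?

A 40% weight difference shows that the diet worked, and randomized groups of 24 with such narrow intervals leave little room to blame chance. Both groups had the same four days to settle. The result is convincing for time spent without breaking a beam, but its meaning for sleep depends on the rule working equally well in lean and obese animals. Agreement with EEG in the strain does not establish that. A 10% disagreement amounts to about 144 minutes a day, so a modest shift in the errors could exceed the 30 minutes the intervals exclude.

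Heavy mice may spend longer awake but still, which would be scored as sleep. That error alone would exaggerate their sleep, so it could not conceal an excess. Obesity can also fragment sleep, however, and short bouts fall below the scoring threshold. If that were hiding much sleep, I would expect a difference to emerge as the cutoff fell from 50 to 20 seconds. None does, which makes this explanation less likely.

Body size is harder to dismiss. A larger sleeping mouse is more likely to lie at the edge of a beam, where breathing or a small postural shift can register as movement. Interruptions a few seconds apart would erase real sleep at every cutoff tested. The diet may also change waking behaviour, since mice on energy-dense food can spend less time feeding in one spot, an activity that beams can mistake for sleep. Either effect could lower the obese group's score relative to controls while its true sleep rose. The reduced activity early in the dark phase fits extra sleep, but fits slower movement while awake just as well.

I cannot tell from these data whether the mice sleep more, and they may well not. Yet extending the diet or changing strain would take months and carry the same measurement uncertainty along. I would advise keeping this model for now and recording EEG and EMG alongside beam breaks in both groups, after full surgical recovery, before judging its suitability.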